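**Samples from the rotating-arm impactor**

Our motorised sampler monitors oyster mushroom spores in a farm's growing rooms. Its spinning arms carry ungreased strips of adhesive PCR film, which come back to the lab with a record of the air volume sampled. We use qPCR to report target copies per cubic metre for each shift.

1. Load the arms with Microseal 'B', because the adhesive must withstand bead-beating.
2. Skip any acetone or ethanol soak. Impacted spores sit in glue just as settled ones do, and the evaporated wash may give no signal.
3. Fold 3 × 1 cm of film loosely, so beads reach the sticky face.
4. Beat the film itself in 800 µL of PowerSoil Pro lysis buffer, then purify. This should recover about as much DNA as free spores give.
5. Compare spiked strips with film-free aliquots, because this sampler needs its own validation.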